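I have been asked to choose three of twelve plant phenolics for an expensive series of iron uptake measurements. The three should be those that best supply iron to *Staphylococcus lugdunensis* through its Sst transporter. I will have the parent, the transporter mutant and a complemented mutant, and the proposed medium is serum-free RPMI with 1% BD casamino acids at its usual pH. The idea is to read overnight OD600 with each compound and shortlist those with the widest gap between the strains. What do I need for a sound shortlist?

What catches my eye is an organism that makes no siderophore, in casamino acids with no serum. In that medium the parent already imports iron through Sst and grows well, while the mutant often fails. The carrier is probably a catechol-like impurity in the casamino acids. An inert phenolic could therefore show a wide gap between the strains, and a useful one could add almost nothing to a parent that is already fed. My shortlist would mean very little.

I need the parent to depend on what I add, so I will work in this order.

First, I will reserve one lot of casamino acids for the whole job and wash the cells before inoculating at matched densities.

Second, I will withhold iron with heat-inactivated horse serum. At 0.05%, neither strain grows unaided, and 50 µM norepinephrine rescues only the parent. I will titrate around that amount for my lot, testing both strains in replicate with no ligand, with norepinephrine and with excess FeCl₃.

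Third, I will choose a serum level at which both fail without ligand, both grow with excess iron, and only the parent grows with norepinephrine. If the parent still grows unaided, I need more serum. If norepinephrine cannot rescue it, I will try less. If the mutant lags even with excess iron, I must look for another defect before using it.

Fourth, I will run the twelve phenolics in that medium, keeping all three controls on each plate. For each strain, the score will be OD with the phenolic minus OD without it. Subtraction alone would not have saved the original plan, because a well-fed parent has little room to improve.

Finally, I will retest the leaders with the complemented mutant. The uptake measurements will go to the three with the largest parent scores whose benefit disappears in the mutant and returns with complementation.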